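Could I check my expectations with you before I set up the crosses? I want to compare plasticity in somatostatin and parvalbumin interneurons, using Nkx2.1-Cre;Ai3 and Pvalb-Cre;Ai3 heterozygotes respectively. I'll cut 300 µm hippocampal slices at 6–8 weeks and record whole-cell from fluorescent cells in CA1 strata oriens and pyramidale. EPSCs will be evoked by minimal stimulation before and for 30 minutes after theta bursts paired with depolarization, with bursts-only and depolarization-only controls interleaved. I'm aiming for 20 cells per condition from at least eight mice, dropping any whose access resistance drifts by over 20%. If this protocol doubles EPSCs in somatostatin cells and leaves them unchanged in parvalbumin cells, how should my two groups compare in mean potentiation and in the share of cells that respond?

Ai3 switches on permanently in any cell that has expressed Cre, so it reports lineage. Nkx2.1 is active in progenitors of the medial ganglionic eminence, and those produce both somatostatin and parvalbumin interneurons, along with ivy and many neurogliaform cells. Would your recording position sort them out? Not well enough. Oriens is rich in somatostatin cells, but parvalbumin and ivy cells are common in and around pyramidale. Your first group will therefore be a substantial mixture that includes the very class you are comparing it with.

Suppose, as a rough illustration, that 40–50% of those recordings are somatostatin cells and the others don't change. You would see about 8–10 of 20 cells double, giving a mean of 140–150% of baseline, with responders and nonresponders forming two clusters. The Pvalb group should stay near 100%, perhaps with an occasional responder because some oriens somatostatin cells also express parvalbumin.

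So the Nkx2.1 group should still come out higher, but both its mean potentiation and its share of responders will fall well short of the true somatostatin values. It could look as though only half of somatostatin cells are plastic, and neither more recordings nor your induction controls would correct that.

I'd set up Sst-IRES-Cre;Ai3 instead, and fill cells with biocytin to check their anatomy and markers. If you must keep Nkx2.1-Cre, classify each cell afterwards by staining and morphology, blind to whether it potentiated.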